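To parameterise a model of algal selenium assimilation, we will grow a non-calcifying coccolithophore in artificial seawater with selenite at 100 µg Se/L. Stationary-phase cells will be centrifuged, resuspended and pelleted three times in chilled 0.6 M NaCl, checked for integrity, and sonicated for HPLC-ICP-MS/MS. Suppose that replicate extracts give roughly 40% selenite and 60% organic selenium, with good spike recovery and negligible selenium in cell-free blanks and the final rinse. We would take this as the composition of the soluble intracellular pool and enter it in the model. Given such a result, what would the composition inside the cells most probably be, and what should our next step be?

The 40% selenite gives me pause, because cells that assimilate selenite contain thiols that readily reduce it. A large free pool is possible, but I would first ask how else it could reach the extract.

Carryover of dissolved medium is largely excluded by the clean final rinse. Good spike recovery argues against analytical loss, although it cannot tell us where the selenium started. Sonication generates oxidants, but I would expect selenomethionine to give mainly its oxide, and extensive conversion to selenite seems unlikely. Cold saline could leak some metabolites, though your integrity check makes gross loss less plausible.

That leaves what the wash carries forward. Sodium chloride protects the cells osmotically, but it also preserves surface complexes, since chloride competes poorly with strongly bound selenite. Having no coccoliths removes one sorbent, yet organic coatings and any iron precipitates from the medium remain. A dense culture can also raise the pH and form precipitates that cell-free blanks lack. All of this pellets with the cells, and tightly held selenite would give a clean rinse. Sonication then disperses that material into a lysate containing phosphate and other competing ligands, which could release external selenite into your supposedly intracellular fraction.

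So I think the soluble pool inside is most probably dominated by organic selenium, well above 60% and possibly nearly all of it. I am moderately confident of the direction, but these data cannot supply the number.

Before entering anything in the model, split a harvest and compare your usual wash with an isotonic wash containing phosphate as a competing ligand, confirming integrity in both. Speciate the washes and extracts as a mass balance. If selenite moves into the wash while organic selenium stays with the cells, assign that portion to a separate adsorbed pool and treat the remainder as an upper limit on internal selenite.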